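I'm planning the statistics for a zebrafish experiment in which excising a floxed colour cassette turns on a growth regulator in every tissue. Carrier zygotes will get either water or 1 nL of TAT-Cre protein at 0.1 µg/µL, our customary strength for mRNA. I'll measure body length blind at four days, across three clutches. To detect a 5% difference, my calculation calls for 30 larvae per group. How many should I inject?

Your calculation assumes that the treated group really is treated, and that rests on a protein dose inherited from RNA work. Cells go on translating an injected message, but they cannot restock an injected enzyme. Probably for that reason, the enzyme must be supplied in considerably greater amounts.

You would be giving 100 pg, which produces no detectable switching of a ubiquitous reporter. Both groups would most likely have the regulator off, and you could report that it has no effect on growth. Extra replicates would only make that mistake more convincing.

Base your numbers on 1 ng, using 1 µg/µL at your present volume. With a standard reporter, that yields healthy, completely recombined larvae from about two thirds of carriers, so allow 60 carriers for your 30, or 120 eggs if half carry the transgene. Expect mainly mosaics at 0.5 ng and substantial toxicity at 10 ng. Your locus may differ, so first try 0.5, 1, 2 and 5 ng and take the best yield. In the treated group, analyse larvae that have entirely lost the original colour.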